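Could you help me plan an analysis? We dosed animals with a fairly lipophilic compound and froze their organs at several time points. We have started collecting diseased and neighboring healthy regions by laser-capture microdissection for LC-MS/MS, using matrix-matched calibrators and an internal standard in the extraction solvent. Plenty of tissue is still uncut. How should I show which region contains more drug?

Set aside some of each tissue type for conventional homogenization, matching animals and times. Microdissection may under-read tissues unequally, even swapping their order, and your standards cannot detect loss before extraction or drug left bound.

For each tissue, compute f as the geometric mean of the per-animal microdissected-to-homogenate concentration ratios. Divide its microdissected values by f, and only then compare regions, including the uncertainty in both factors. You must measure these factors for your own compound. If they are equal across tissues, your raw ratio stands, although absolute concentrations may be low.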